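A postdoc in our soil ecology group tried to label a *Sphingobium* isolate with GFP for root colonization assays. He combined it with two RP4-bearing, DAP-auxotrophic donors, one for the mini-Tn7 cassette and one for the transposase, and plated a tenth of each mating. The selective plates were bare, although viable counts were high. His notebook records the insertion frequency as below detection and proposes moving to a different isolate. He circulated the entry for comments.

Abandoning the isolate would be premature. Two-donor Tn7 delivery can be unreliable in Alphaproteobacteria, and in wild-type *Rhodobacter sphaeroides* it may produce nothing even though insertion is achievable. Having RP4 in both donors does not guarantee adequate recovery.

His most useful change is to add a counterselectable helper strain, such as a DAP auxotroph carrying pEVS104. From washed OD600 3 suspensions, he should combine 1 mL isolate, 200 µL transposase donor, 400 µL cassette donor and 400 µL helper. After pelleting, he should mate on DAP agar at 30°C for four hours or overnight. He should then plate dilutions and all the concentrated remainder on selective medium without DAP, calculate resistant CFU per viable recipient, and check candidates by junction PCR.

The benefit is unproven for his isolate, so he should run the original mixture alongside. If colonies remain scarce, he could first introduce a pBBR1 plasmid expressing tnsABCD, mate in the cassette, and cure the plasmid by unselected growth. That helps substantially in *Rhodobacter*, but would be an extrapolation here.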